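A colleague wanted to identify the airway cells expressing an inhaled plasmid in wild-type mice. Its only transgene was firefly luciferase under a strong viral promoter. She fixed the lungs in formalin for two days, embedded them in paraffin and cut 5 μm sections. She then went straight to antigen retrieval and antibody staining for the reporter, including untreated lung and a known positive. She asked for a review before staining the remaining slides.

Her approach is right. Had the reporter been abundant TagGFP2 or mScarlet, she should first have dewaxed, rehydrated, mounted with DAPI and imaged, because their fluorescence can outlast embedding. Such survival varies among laboratories and needs checking against a stained neighboring section. Her plasmid, however, encodes only luciferase, which is not a fluorescent protein, so an unstained slide has no reporter fluorescence to offer. She should continue with retrieval and antibodies, comparing the samples and both controls at identical settings.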